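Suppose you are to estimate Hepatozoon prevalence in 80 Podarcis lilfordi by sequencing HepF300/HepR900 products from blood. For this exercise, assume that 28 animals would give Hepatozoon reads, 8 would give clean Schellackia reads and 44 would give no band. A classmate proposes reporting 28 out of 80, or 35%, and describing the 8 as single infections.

Question 1. What would the eight Schellackia reads establish?

They would establish only that Schellackia is present. Co-infected lizards can produce a clean trace with no sign of their Hepatozoon, as a few Podarcis cases have shown. Score all eight as "eimeriorinid present, Hepatozoon undetermined".

Question 2. How would you resolve them?

Retest the extracts by melt-curve qPCR with JM4_F/JM5_R, including a blank and a known positive. A peak matching your Hepatozoon standard, near 81°C, means co-infection. Sequence any extra peak about 1–2.5°C above it. Amplification is insufficient, because Schellackia might be its source. Without a Hepatozoon peak or sequence, and with valid controls, write "not detected".

Question 3. What prevalence should you report?

With P positives and U unresolved among N animals, detected prevalence runs from P/N to (P+U)/N, here 35% to 45%. That range ignores the larger loss, because this PCR misses about a quarter of qPCR-detectable infections. Screen all 80 by qPCR, including the 44 without bands, and report the range recalculated from those results.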